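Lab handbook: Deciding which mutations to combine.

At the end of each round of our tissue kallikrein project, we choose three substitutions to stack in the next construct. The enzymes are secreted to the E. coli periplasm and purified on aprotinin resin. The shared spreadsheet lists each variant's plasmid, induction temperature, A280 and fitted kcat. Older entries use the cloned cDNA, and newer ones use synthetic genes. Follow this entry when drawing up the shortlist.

One hard-to-fold protein can give apparent kcat values severalfold apart depending on its codons and expression temperature, even after inhibitor affinity purification.

1. Mark unmatched entries as confounded, because their ranking may reflect production conditions.
2. Rebuild candidates in the parent's gene, so that only the mutated codons differ.
3. Use one temperature, host, induction and purification. Scale up weak producers, since changing conditions can change enzyme quality.
4. Divide Vmax by titrated active sites where possible, because A280 includes impaired molecules.
5. Shortlist only gains exceeding the variation between independent preparations, or you may stack useless substitutions.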